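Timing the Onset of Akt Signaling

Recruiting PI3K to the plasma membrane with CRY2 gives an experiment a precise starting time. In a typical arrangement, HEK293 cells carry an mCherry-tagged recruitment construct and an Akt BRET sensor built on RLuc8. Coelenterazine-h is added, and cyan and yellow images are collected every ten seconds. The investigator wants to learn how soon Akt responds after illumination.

The natural first attempt is several seconds of light around 440 to 450 nm, where CRY2 absorbs best. Unfortunately, such light can dim the luciferase reaction for as long as two minutes. Cyan suffers more than yellow, so the ratio climbs and Akt appears to respond immediately.

Move the stimulus to 490 nm and shorten it to about 100 ms, using a filter that blocks the 440 nm region. CRY2 is sensitive enough to respond even off its peak.

Find cells by their red fluorescence so that focusing does not activate them. Beginning around 55 µW/cm², adjust the dose (irradiance multiplied by time) to the smallest that consistently produces membrane recruitment.

Next, deliver that pulse to cells containing sensor and substrate but no CRY2. Examine each channel, and require a flat ratio before assigning any onset time. A dish left in darkness cannot expose an error caused by light.

Support for these settings comes from HeLa cells and few wavelengths, so repeat both checks in each new cell line.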